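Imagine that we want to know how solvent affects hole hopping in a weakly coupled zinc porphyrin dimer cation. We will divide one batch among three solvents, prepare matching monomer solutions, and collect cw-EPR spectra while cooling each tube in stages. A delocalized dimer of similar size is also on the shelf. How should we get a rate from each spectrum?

Those porphyrins carry aryl protons whose couplings you cannot resolve, yet hopping averages them too. Nitrogen-only simulations can fit poorly, even when halved couplings match at room temperature.

So fit a spin-distribution model to frozen-solution ENDOR, and exchange the five largest isotropic proton couplings alongside nitrogen. The fits improve, though the rates need not. You can set the residual width by refitting each monomer solution with those couplings.

Then run the delocalized dimer in every solvent. Where it stays narrow, fit the hopping rate. Where it broadens, discard that temperature.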